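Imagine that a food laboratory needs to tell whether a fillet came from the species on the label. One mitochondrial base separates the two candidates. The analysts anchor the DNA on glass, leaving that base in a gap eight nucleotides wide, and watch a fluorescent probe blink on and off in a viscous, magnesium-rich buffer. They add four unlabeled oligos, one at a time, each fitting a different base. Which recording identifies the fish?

You probably picture a parking space, where the unlabeled oligo can pull in only after the probe has left. That predicts fewer blinks of unchanged length. But at 100–600 nM, a complementary oligo can also make the blinks much shorter, and nobody has to design a toehold for it. Perhaps it invades at frayed ends, though that is unproven.

So measure two things, how often and how long. On authenticated fish DNA, titrate the perfect match and a single mismatch separately, starting from zero, and fit the durations afresh each time. Plot inverse mean duration against concentration. An upward slope tells you that the parking picture is incomplete. Do check, because other laboratories have had mixed outcomes, and a flat line means simple blocking is adequate.

Now score localizations per molecule, since that number combines how often with how long. Begin with 100–200 nM probe and three times as much competitor, then adjust for the best contrast. Mismatches will dim the signal somewhat, but among well-sampled molecules, the oligo leaving the fewest localizations names your base.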